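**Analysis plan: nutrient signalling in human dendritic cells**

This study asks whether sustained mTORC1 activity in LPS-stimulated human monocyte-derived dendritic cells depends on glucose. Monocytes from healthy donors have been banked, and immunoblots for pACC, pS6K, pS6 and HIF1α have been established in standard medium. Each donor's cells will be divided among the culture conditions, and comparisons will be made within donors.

A quick glucose-versus-galactose comparison could wrongly label mTORC1 glucose-independent. In activated mouse dendritic cells, galactose permits enough respiration to leave AMPK inactive and mTORC1 active. Our primary contrast will therefore be 10 mM glucose against 2, 1 and 0 mM, without any replacement sugar.

Cells will receive LPS for 8 hours in normal medium, be washed, and spend about 20 hours in test media with dialysed serum. We will infer glucose dependence if pS6K and pS6 decline towards a 20 nM rapamycin control while viability holds. A concurrent rise in pACC will support AMPK involvement.

A secondary arm with 10 mM galactose and no glucose will help distinguish energy stress from other glucose requirements. Unchanged pS6K there will not count against dependence. HIF1α loss will not count as mTORC1 inhibition, because galactose can remove HIF1α while mTORC1 stays on.

The supporting evidence is qualitative and limited to one mouse culture system. Human cells may differ, so we will examine pACC and ATP-linked respiration (basal minus post-oligomycin oxygen consumption) before interpreting the galactose arm.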